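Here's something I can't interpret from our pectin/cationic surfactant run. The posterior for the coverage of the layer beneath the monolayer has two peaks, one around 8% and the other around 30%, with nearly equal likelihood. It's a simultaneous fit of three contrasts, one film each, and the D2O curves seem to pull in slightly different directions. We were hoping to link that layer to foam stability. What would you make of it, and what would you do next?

I'd treat the coverage as unresolved. My best bet is that the two D2O films really differed, and the fit is choosing which to satisfy. Pectin/surfactant layers are sensitive to mixing, age and stray aggregates, and with one film per contrast, that variation looks like a contrast effect. Deuteration itself may also change how much assembles beneath the monolayer, though that isn't established for pectin. The other strong candidate is a trade-off between a thick, dilute layer and a thin, dense one. The two peaks aren't themselves evidence of coexisting domains.

I'd work through it in this order:

1. Plot coverage against thickness from the posterior. If their product is similar in both peaks, you know the adsorbed amount and can report that, even without knowing its distribution. Confirm both peaks with independent chains or nested sampling.
2. Refit, leaving out each D2O curve in turn. If one selects 8% and the other 30%, the curves conflict. If both peaks survive each time, the data are simply ambiguous.
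3. Check the inputs that could create a false conflict. Let each D2O scattering length density and scale vary within tight limits, using the critical edge if you measured it. Allow for pectin's hydroxyl exchange and for surfactant in the lower layer, which would affect the two isotopic forms differently.
4. If the conflict remains, share the monolayer parameters and lower layer thickness, and give each film its own coverage of underlying surfactant and attached pectin, allowing zero. Clearly cleaner residuals would support real variation, particularly if it matches the preparation log. Deuterated surfactant is nearly invisible on D2O, so a zero there means only that no layer was resolved.
5. Measure three to five fresh films of each isotopic composition by ellipsometry, using one pectin stock and the same pH, salt, mixing order and age. Scatter between repeats suggests poor reproducibility, while spikes suggest aggregates. A consistent offset between compositions, after allowing for solvent refractive index, suggests an isotope effect or a difference in surfactant purity.

Before requesting more beam, simulate both solutions and pick the contrast that separates them most, then run it in duplicate.

For the foam argument, report both solutions and avoid their average. Check that the layer also forms with ordinary surfactant in H2O. You'll need a trend across several compositions, ideally with surface dilational rheology on the solutions you foam, since pectin can also stabilise foam through bulk viscosity or aggregates that slow drainage.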